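**Approving an excision screen**

Filters designed around the commonest positives make their mistakes among the uncommon ones.

Genome analysis software, for instance, accepts a large deletion only if read depth falls far enough. A real deletion can miss that cutoff, possibly through uneven coverage, and a patient with both gene copies damaged is reported as a carrier.

Similarly, a drug's binding sites are often accepted only if the drug prevents a reactive analogue from tagging them. Weak, oily drugs can fail to do so at real sites, perhaps because the analogue holds on harder. Each filter settles the matter before other evidence is heard.

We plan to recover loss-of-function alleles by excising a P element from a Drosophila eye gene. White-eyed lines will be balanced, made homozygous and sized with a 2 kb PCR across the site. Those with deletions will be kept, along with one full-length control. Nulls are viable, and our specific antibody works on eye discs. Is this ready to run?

Here, too, one expected signature controls admission. The gel acts as the depth cutoff or blocking test, and would exclude mutants whose lesions are tiny or beyond the primers. Alleles would be lost, and the control might be one of them.

With Minos, a fully excised line with intact exons can lack detectable protein. Only one allele supports this, and its cause is unproven. For P elements, treat it as a possibility, and amend the plan to test it:

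1. Confirm that staining disappears in a known null.
2. Stain every line beside positive and null controls, whatever its band size.
3. Cross lines with reproducibly reduced signal to a deficiency, keeping those that fail to complement.
4. Sequence their whole locus, including introns, against the parental chromosome.
5. Accept a control only if its protein and phenotype are normal.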